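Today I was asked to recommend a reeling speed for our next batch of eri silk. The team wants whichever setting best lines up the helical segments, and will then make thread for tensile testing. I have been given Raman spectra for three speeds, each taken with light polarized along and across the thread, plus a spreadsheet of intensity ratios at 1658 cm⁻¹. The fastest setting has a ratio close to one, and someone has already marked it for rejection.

Each spreadsheet entry comes from light scattered by all the helices in the laser spot. Aligned α-helices favor parallel polarization at 1658 cm⁻¹, while aligned 3₁-helices favor perpendicular. A ratio of one could thus mean either disorder or a balanced, aligned mixture. I cannot reject that speed yet.

I need the bands at 1266, 1241 and 1416 cm⁻¹. I will refit each pair across 1150–1750 cm⁻¹ with shared positions, widths and shapes, keep their relative scale, and turn the heights into P = (I∥ − I⊥)/(I∥ + I⊥). Replicates and perturbed refits will give me error bars.

If 1266 and 1416 are clearly polarized, the fast setting stays in contention. I will treat its helices as plausibly random only if all these bands sit convincingly at zero. I must not lean on 1241 alone, since sheets scatter there too.

I also cannot rank speeds by P, because helix composition may change along with alignment. Cancellation is only a thinly supported possibility, so I will request polarized infrared near 1265 cm⁻¹ and solid-state ¹³C NMR before choosing.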